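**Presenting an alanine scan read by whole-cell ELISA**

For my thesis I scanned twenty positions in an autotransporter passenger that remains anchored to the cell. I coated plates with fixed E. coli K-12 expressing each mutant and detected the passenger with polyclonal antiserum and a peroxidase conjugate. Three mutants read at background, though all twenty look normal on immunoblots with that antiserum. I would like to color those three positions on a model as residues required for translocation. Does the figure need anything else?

It needs evidence that those three passengers are actually inside. Your ELISA measures antibody binding to folded, fixed protein, and even an antiserum may see only a few epitopes in that state. A single replacement can apparently bury them while leaving translocation and function intact. Immunoblots unfold the protein, so they give no warning. This behavior is thinly documented, but you can readily test for it.

Take fresh, unfixed suspensions at 10^9 cells/mL and try 20 µg/mL proteinase K at 37°C. Time the treatment so that wild-type passenger is lost and a protease-sensitive periplasmic protein is untouched. Quench, then immunoblot with your antiserum next to undigested cells. A mutant band that vanishes was on the surface, whatever the plate said.

For a second readout, repeat the ELISA against a small tag inserted away from those positions, checking expression and including untagged and export-defective wells.

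Color a position as required only if its mutant lacks surface tag and survives digestion in intact but not permeabilized cells. Until then, label it "not detected by this antibody".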